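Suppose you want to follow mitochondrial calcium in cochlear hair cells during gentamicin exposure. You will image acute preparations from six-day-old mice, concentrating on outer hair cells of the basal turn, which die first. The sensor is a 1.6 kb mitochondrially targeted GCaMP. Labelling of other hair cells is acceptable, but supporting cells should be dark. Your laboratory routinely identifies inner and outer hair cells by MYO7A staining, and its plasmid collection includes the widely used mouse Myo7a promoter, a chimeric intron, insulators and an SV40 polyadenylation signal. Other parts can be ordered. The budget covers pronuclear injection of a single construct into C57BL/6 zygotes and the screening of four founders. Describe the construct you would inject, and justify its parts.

The cells that must be bright are basal outer hair cells at day six, and with one construct and four founders, the promoter is the choice I can least afford to get wrong. A 1.6 kb sensor poses no size problem for pronuclear injection. The age-related hearing loss of C57BL/6 comes much too late to matter, and insulators should reduce position effects.

The Myo7a promoter is tempting because MYO7A staining marks every hair cell. However, the antibody sees protein made from the whole locus, whereas the plasmid carries one fragment of it. Myo7a has alternative start sites, and their use need not be equal across hair cells. My concern is that the conventional promoter favours inner and apical outer hair cells, leaving basal outer cells dim. Every founder would share that weakness, and neither an intron nor insulators would supply the missing regulation.

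An Atoh1 enhancer is unattractive because its activity is falling by this age, earliest at the base, and it can label supporting cells. Prestin offers outer hair cell specificity that you don't need, while its expression is still rising and a short fragment may not reproduce it. Pou4f3 is expressed in both hair cell types along the cochlea from embryonic stages onward. Driving the sensor directly also avoids the permanent supporting cell labelling that transient Cre activity could cause.

I would therefore order roughly 8.5 kb of mouse Pou4f3 upstream sequence, including its own promoter. Behind it would go your chimeric intron to aid expression, a Kozak sequence, the mitochondrial GCaMP and the SV40 polyadenylation signal for proper transcript processing. I would flank the cassette with insulators and inject it free of plasmid backbone, which encourages silencing. Screen each founder's offspring at day six for mitochondrial signal in basal outer hair cells beside dark supporting cells, and confirm in the chosen line that those cells still take up FM1-43, since gentamicin enters through the same transduction channels. I am fairly confident in this promoter, though less sure that four founders will yield a bright line.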